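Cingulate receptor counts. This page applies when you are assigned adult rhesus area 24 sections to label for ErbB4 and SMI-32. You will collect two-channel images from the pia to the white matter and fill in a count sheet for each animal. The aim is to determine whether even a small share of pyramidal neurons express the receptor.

1. Treat sparse overlap as provisional, because SMI-32 also marks dendrites of some large multipolar ErbB4-positive neurons here. Interneuron identity is likely, but unusual or obliquely sectioned excitatory cells are not excluded.
2. Check confocally for a pyramidal soma and dominant apical dendrite, since a stained fragment cannot identify its cell.
3. Stain additional sections for ErbB4 and neurogranin to obtain principal-cell evidence independent of SMI-32.
4. Record "pyramidal" only when steps 2 and 3 both support it, since each is fallible. Record "unresolved" for conflicts and "multipolar neurons" when neither does.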